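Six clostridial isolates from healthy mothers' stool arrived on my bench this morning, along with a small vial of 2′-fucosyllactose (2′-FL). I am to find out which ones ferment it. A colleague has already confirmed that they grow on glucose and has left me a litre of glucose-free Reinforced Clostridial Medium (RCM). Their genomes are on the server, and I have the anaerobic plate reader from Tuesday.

Anyone's first plan would be RCM with and without 2′-FL, scoring by turbidity. I could get six false negatives that way, since clostridia can gain nothing visible from this sugar in RCM yet ferment it in yeast-Casitone. Growing on glucose offers no protection because 2′-FL takes additional machinery. How widely this happens is unclear, so I should split my vial between both media from the start.

Each gets 2′-FL at 10 g/L and its own sugar-free, glucose, cell-free and established-user wells. At 48 hours I will compare curve areas within each medium, then save all supernatants, including those from unimpressive wells. Thin-layer chromatography against 2′-FL, lactose and fucose will show what disappeared, and acetate and butyrate will show fermentation. I will call use when disappearance coincides with extra acid or growth, naming the medium and how much went.

If an isolate still looks negative, finding a GH95 fucosidase gene is not enough to send me back to the media kitchen. I will first check whether the enzyme is predicted to be exported and whether a fucosyllactose transporter, including its binding protein, is encoded. Either would warrant a third recipe.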